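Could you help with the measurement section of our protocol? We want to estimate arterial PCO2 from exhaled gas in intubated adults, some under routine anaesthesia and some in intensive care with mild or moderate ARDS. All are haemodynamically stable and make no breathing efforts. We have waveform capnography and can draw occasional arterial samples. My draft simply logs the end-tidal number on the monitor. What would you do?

I would measure the first exhalation after a long inspiratory hold. Ordinary end-tidal values run about 6 mm Hg low under anaesthesia and nearly twice that in ARDS. This shortfall does not behave as fixed dead-space dilution, probably because a pause lets alveolar gas mix and approach venous PCO2, while a long expiration lets slow units empty.

1. Confirm that the patient can tolerate a pause, log the ordinary value and leave inspired oxygen alone.
2. Set 10 breaths per minute with an inspiratory-to-expiratory ratio of 1:2, giving a 4-second expiration.
3. Draw any arterial sample, then hold at end-inspiration for 10 seconds.
4. Read PCO2 as the first exhalation ends, checking for a plateau and no breathing effort.
5. Restore the settings, and do not average immediate repeats.

Expect readings 1–2 mm Hg above arterial, with a standard deviation near 3. Scatter improves in ARDS, whereas under routine anaesthesia adding 5–6 to the ordinary value usually does as well. The evidence is limited, so check bias and scatter against blood in each group.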